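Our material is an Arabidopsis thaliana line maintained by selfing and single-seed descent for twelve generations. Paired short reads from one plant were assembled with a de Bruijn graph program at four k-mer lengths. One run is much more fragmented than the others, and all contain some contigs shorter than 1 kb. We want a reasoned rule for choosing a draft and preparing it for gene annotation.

Most people would first choose the most contiguous run, check its completeness, and set aside the smallest contigs. Whether that is sound follows from how the pieces arise.

An assembler links overlapping k-mers and ends a contig where the path runs out or branches ambiguously. Paths run out where coverage is thin. They branch at sequencing errors, repeats, and differences between alleles.

The last cause can make routine filtering misleading. At roughly 1% heterozygosity or above, alleles may be written out separately, leaving a broken draft both oversized and incomplete. Reads mapped back then show too little depth and heterozygosity.

Selfing, however, halves expected heterozygosity each generation. After twelve generations, the remaining fraction is (1/2)^12, or 1/4,096. Even a founder at 1% would leave about 0.0002%. This plant's two chromosome sets therefore trace essentially the same path, and separated alleles cannot explain the poor run.

That leaves the ordinary tradeoff. Short k-mers resolve fewer repeats, whereas long ones have less coverage. A read of length L contains L − k + 1 k-mers, so base coverage C gives k-mer coverage C(L − k + 1)/L before errors. Contiguity is a reasonable guide to the best balance, and the usual procedure applies:

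1. Screen each draft for contaminants and separate the organelle sequences.
2. Calculate N50 and total length using the same minimum contig size throughout.
3. Confirm that the length is plausible for the species, allowing for repeats that short reads leave unassembled.
4. Run BUSCO and check that the great majority of reads align, with consistent pairing.
5. Take the most contiguous draft that passes those checks.
6. Archive contigs below 1 kb, mask repeats, and annotate the remainder.

The fragmented run can simply be set aside as a poor choice of k.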